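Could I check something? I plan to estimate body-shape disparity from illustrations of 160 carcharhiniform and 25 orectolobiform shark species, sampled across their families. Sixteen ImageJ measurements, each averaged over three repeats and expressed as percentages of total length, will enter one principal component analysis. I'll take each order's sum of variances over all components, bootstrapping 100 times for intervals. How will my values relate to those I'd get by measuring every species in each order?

A principal component analysis only rotates the data, so when you keep every component, each order's sum of variances is just the total variance of its sixteen measurements, on whatever scale you entered them. That is essentially the average squared distance of a species from its order's mean shape. Because it's an average, it doesn't keep growing as you add species, as a range or a morphospace volume would.

So does having 160 species against 25 matter? With the usual n − 1 denominator, a smaller sample gives a noisier variance, but not a systematically smaller one. To be seriously off, you'd need unrepresentative sampling, such as leaving out the flattened wobbegongs, and you've sampled across families. There are also only roughly 300 carcharhiniform and 45 orectolobiform species, so you have a little over half of each.

Your values should therefore be close to those you'd get by measuring every species in the same way and on the same scale, with no built-in tendency to fall above or below them. The orectolobiform estimate will be relatively less precise, since a few unusual species carry more weight among 25. If anything, your bootstrap intervals will be somewhat generous for this purpose, because they treat the species pool as unlimited when you've already measured much of it. You can compare the two orders' values directly.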